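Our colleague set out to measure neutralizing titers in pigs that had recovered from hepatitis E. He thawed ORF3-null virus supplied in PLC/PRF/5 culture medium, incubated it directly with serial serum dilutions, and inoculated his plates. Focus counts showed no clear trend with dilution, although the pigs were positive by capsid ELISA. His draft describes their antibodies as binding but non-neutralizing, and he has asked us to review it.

That conclusion is premature, because the antibodies probably never reached the capsid. Even without ORF3, virus leaves PLC/PRF/5 cells in nearly normal amounts and carries a protective membrane. It needs the same stripping as wild type. Bring the stock to 1% sodium deoxycholate, hold it at 37°C for 2 hours, and recover the virus on a 50 kDa ultrafilter. Retitrate it, then repeat the assay beside mock-treated virus, including known positive and negative sera. If neutralization emerges only with treatment, shielding explains the original negatives.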